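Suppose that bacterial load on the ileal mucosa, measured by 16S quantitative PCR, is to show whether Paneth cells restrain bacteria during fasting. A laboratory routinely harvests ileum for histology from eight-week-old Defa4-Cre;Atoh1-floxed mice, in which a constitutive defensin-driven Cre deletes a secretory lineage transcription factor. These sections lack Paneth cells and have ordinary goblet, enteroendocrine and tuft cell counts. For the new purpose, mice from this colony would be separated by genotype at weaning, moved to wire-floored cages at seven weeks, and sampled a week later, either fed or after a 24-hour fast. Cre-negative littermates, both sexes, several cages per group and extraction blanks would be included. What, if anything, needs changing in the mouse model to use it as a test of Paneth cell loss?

The model must remove Paneth cells at the relevant site and age without introducing a separate cause of altered bacterial load during fasting.

Atoh1 is required across the secretory lineage, so the first risk is loss of other cell types, particularly goblet cells, whose mucus affects bacterial access to the epithelium. However, Defa4-driven deletion is directed at cells already expressing a Paneth program, and the sections show ordinary goblet, enteroendocrine and tuft cell counts. Counts do not prove normal function, but they argue directly against the broad deletion that would spoil the comparison.

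The opposite risk is that Paneth cells escape deletion or are replenished. Here the histology comes from the same colony, tissue and age as the planned samples, since seven weeks plus one is eight. Cre is also constitutive, so any new cells that switch on the defensin program during the fast remain subject to deletion. There is no recovery window such as would follow a pulse of tamoxifen.

Constitutive deletion does mean that the microbiota may diverge before the experiment, especially after separation at weaning. With littermates as the starting point, a consistent divergence is expected to be a consequence of Paneth cell loss, while replicate cages allow it to be distinguished from chance cage drift. The fed groups then measure any baseline difference. The relevant result is whether fasting changes load more in mutants than in controls, which tests the effect of lacking Paneth cells, whether direct or mediated by the resident community.

Housing could also mislead, because hungry mice eat bedding and feces, bringing bacteria and substrate into the ileum. Wire floors remove bedding and reduce access to feces, although they do not abolish coprophagy. All groups spend the same week on them, so the flooring change is not confounded with either genotype or the fast. Finally, extraction blanks will show whether low mucosal signals approach reagent background.

None of these risks calls for a different model. The Defa4-Cre;Atoh1-floxed mice should be used as planned, with the result read from the interaction between genotype and feeding state.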